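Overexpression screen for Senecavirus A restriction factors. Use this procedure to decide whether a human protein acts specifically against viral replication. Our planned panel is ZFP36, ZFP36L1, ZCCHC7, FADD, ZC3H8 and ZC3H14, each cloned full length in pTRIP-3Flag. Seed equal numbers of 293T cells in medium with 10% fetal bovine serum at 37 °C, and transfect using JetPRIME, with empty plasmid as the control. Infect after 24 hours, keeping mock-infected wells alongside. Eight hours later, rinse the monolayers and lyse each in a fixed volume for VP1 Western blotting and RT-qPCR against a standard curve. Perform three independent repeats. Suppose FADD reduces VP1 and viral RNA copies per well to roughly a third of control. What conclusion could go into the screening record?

An overexpression screen read per well assumes that each construct leaves about the same number of healthy cells for the virus to infect. Equal seeding ensures this only for proteins that are reasonably harmless over the experiment. FADD is the adaptor that recruits caspase-8 to death receptors, and when overexpressed it assembles without a ligand and triggers apoptosis. In efficiently transfected 293T cells, this is expected within the 24 hours before infection and will continue until harvest at 32 hours.

Dying 293T cells detach readily, so the rinse removes them, and lysis in a fixed volume turns that loss directly into less VP1 and viral RNA. A standard curve gives copy number but does not correct for missing cells. Losing or disabling about two thirds of the cells would explain the whole result with no change in replication per healthy cell, and that scale of damage is plausible for FADD. Agreement between the blot, the RT-qPCR and the repeats offers no protection, because all share the same bias. Empty plasmid does not reproduce the toxicity, and the mock wells help only if their viability is measured.

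Normalising to a host transcript or protein would correct some of the loss, but attached apoptotic cells may be poor hosts, and survivors will be enriched for cells expressing little FADD. A useful follow-up would measure viable cell number and caspase or PARP cleavage in mock wells at 24 and 32 hours, then repeat infection at a non-toxic FADD dose or in caspase-8-deficient cells with matched vector controls. VP1 in live, Flag-positive cells would be the most direct readout.

The record should read: "FADD overexpression reduced VP1 and viral RNA per well about threefold, probably through apoptosis and cell loss; specific antiviral activity is not established." FADD should be scored as a restriction factor only if the reduction persists per viable cell with comparable survival.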